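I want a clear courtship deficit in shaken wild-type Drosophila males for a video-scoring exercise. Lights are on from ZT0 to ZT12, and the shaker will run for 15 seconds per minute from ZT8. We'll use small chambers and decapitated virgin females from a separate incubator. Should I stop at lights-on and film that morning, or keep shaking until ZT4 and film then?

**Best answer:** People may wonder about tired females, but yours never go near the shaker.

What catches my eye is a deprivation that ends at dawn. A behaviour can survive moderate sleep loss at one hour and suffer at another. Males shaken only from ZT12 to ZT0 court almost normally, possibly because dawn arousal hides their sleepiness, although that is untested. Twelve hours ending at ZT4 does reduce courtship.

That disappointment, however, depends on the deprivation being only one night long. You start four hours before lights-off, so by dawn your males will have had 16 hours, and ZT8 to ZT0 impairs courtship severely. There is no need to go on.

Stop at lights-on, wait about 30 minutes, and film for 10 minutes. Use about 24 shaken males and 24 undisturbed ones, filmed at the same time.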